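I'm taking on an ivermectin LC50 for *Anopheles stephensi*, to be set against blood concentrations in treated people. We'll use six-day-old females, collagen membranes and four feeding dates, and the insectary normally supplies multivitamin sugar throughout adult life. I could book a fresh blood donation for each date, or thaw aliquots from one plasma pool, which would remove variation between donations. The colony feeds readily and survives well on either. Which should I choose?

The case for the more convenient material rests entirely on how animals behave without the drug. Two materials can be interchangeable at zero dose and differ at the doses that matter. Repeating the assay on a uniform pool would then just reproduce the error precisely.

That happens with ivermectin in other anophelines. Concentration for concentration, plasma is less deadly than blood to *An. dirus* and more deadly to *An. minimus*. With the cause unknown, I can't argue from protein binding or digestion to what *An. stephensi* will do. I can only suspect a bias, which might make human dosing look either better or worse than it is.

I'll book the fresh blood, and add one part drug, diluted in AB-positive plasma in amber glass, to 99 parts. Plasma meals would first need their own comparison with blood in this species, at matched, partly lethal concentrations.

The diet raises a similar doubt. Extended vitamins inflate the *An. dirus* LC50, whereas a short course avoids most of that and may still improve control survival. I'll request 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, and run sucrose-only siblings initially to see whether baseline mortality stays low without the LC50 moving.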